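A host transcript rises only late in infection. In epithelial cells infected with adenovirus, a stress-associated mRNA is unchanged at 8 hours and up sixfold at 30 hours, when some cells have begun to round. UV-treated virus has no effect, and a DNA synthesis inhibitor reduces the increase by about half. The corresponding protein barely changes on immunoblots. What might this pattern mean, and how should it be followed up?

This most likely reflects a stress response to the accumulating burden of infection. The UV result suggests that viral gene expression is required, while the partial inhibitor effect could mean that early products contribute, that the block leaked, or that the response follows total viral RNA, which falls when there are fewer templates. Flat protein is plausible because adenovirus suppresses host translation and mRNA export late in infection.

I would first sample at 8, 16, 24 and 30 hours, with and without inhibitor, including drug-treated mocks. Measure the transcript, viral genomes, DBP, hexon and viability, and collect floating cells too. If genomes still rise, improve the block. If induction survives a tight block, test E1A and E4 products. If it vanishes, compare total viral RNA across conditions before crediting replication itself or a late gene. If it appears only as cells deteriorate, general injury becomes likelier. Check your reference genes against a spike-in added per cell, since falling references can inflate the increase.

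Next, measure unspliced pre-mRNA, with no-RT controls, or use a short 4-thiouridine pulse. A matching rise points to transcription, whereas little change suggests stabilization.

For the protein, confirm that your antibody detects an increase after a known inducer. If it does, compare nuclear and cytoplasmic RNA, then run polysomes if the message is exported. Should translation look normal, check for secretion or rapid degradation.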